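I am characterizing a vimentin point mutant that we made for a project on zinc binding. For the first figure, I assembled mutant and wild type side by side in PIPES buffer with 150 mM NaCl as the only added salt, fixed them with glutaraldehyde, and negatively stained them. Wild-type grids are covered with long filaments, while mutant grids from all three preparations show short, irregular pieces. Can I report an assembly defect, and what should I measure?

Yes, you can. Negative staining becomes misleading when zinc drives vimentin into large bundles, which scarcely appear on grids. Your reactions were assembled with NaCl alone, and TEM shows those filaments well, as your wild type confirms. Carry on with the grids you have. Photograph randomly chosen fields at the same magnification, code the images to hide sample identity, and measure filament lengths and widths. Summarize each preparation separately, noting filaments that run out of the frame, and report that the mutant forms short, irregular structures in 150 mM NaCl.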